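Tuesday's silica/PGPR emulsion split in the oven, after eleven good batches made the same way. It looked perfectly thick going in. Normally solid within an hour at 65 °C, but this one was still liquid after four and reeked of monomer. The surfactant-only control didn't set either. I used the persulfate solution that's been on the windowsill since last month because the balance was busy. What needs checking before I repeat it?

Check the persulfate first. A month in solution with warmth and sunlight has very probably degraded it. That explains why the control also failed, and an uncured emulsion can easily split after hours at 65 °C.

Make a fresh solution from dry solid and cure a small control before committing a full batch. For confirmation, run the old solution alongside it. If only the fresh one sets within the hour, repeat your recipe unchanged.

If neither sets, check the oven with a separate thermometer, then look for a new monomer bottle, missed inhibitor removal or poor purging or sealing. After that, try another bottle of persulfate.

Put Tuesday's batch in monomer waste, and preweigh dry persulfate portions so a busy balance won't hold you up.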